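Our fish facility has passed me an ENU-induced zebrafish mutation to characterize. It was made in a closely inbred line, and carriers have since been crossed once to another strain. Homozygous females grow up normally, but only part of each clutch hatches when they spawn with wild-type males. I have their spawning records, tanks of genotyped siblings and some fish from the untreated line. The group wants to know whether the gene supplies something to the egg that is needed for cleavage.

Before booking tanks, I should ask what a normal clutch would be. The untreated line might make poor eggs itself, which could hide a separate mutant defect behind a similar hatch rate. Heterozygous sisters might have recessive background faults covered by the other strain, making the mutation look worse than it is. I therefore want both beside the mutants, with fathers from one wild-type stock. If I can obtain an independent allele, I will combine the two to complement stray ENU lesions.

I will begin with 300 to 400 eggs per maternal genotype, spread over several females, and record the fraction hatched by four days at 28.5°C, counting dead eggs as failures. The first comparison is control against control. A wide gap means hatching will not settle a partial effect.

Then I need timed embryos. I plan to fix at least 150 per cross, split between roughly 75 and 120 minutes after fertilization, and count DAPI-stained nuclei. During synchronous cleavage, 1 + log2(nuclei) gives the cycle. My model will be an ordinal logistic regression of cycle on the mother's genotype and fixation time, allowing for clutch. Of the three pairwise tests, the smallest P faces 0.0167, the next 0.025 and the last 0.05, with testing ending at any failure.

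If the untreated line's embryos pile up at one stage compared with the sisters', I will take embryos stuck there out of every genotype and fit again. Eggs that never divide may simply be unfertilized, so I will describe them cautiously. The group gets both fits and the share removed from each genotype.

Controls that now agree, with mutants differing from each, would support a maternal role. Mutants resembling the untreated line would leave background as an adequate explanation. Defects sharing a stage would require more outcrossing or transgenic rescue.

I am borrowing this logic from sparse fly evidence. Our line may be perfectly fertile, so I will let the controls tell me and deduct no assumed loss.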